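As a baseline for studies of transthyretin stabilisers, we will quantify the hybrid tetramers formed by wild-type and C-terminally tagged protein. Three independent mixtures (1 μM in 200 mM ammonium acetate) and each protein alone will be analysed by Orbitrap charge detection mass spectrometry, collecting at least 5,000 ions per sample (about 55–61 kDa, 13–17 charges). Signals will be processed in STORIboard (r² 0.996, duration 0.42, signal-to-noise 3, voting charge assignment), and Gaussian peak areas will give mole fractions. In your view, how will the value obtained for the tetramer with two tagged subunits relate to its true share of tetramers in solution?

If your value turned out wrong while both pure proteins looked fine, I would look at the step from tetramers in solution to accepted ions. Separate controls establish masses and peak shapes, but cannot show that all five species in a mixture are counted equally. More highly charged ions give stronger signals, and ion survival and transmission can vary with mass-to-charge ratio, so your filters could favour one end of the series.

However, these tetramers span only about 10% in mass and share a narrow charge range. The species with two tags also sits in the middle, where a smooth bias largely cancels: gains on one side offset losses on the other. As a rough illustration, take a 1:4:6:4:1 mixture and let each tag increase detection by 20%. That is a twofold bias from end to end, yet the middle fraction moves only from 37.5% to about 36.9%. A serious error would require selective loss or enrichment of the middle species, and there is little reason to expect that.

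Charge misassignment is the other candidate. An error of one charge shifts the mass by roughly 4 kDa, compared with about 1.5 kDa between hybrids, so raw single-ion charge estimates could blur the series. Voting pools evidence across related ions to assign integer charges, however, and widespread mistakes should also produce displaced or satellite peaks in your pure samples. Errors confined to the more crowded mixture are possible, but would need to affect a substantial share of ions, and would show as disagreement with the underlying mass-to-charge peaks.

I expect your value to approximate the true solution share, probably within a few percentage points, with counting error of roughly 0.7 points for 5,000 accepted ions. If equal amounts have exchanged fully and randomly, both should be near 37.5%, counting all arrangements of two tagged subunits together.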